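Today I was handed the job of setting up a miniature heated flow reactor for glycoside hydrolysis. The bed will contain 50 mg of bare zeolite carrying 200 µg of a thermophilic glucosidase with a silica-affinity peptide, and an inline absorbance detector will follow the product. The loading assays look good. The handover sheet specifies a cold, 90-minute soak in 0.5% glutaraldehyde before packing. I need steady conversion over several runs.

Anything that detaches in this reactor gets swept away, and my detector would make that look like enzyme decay. What actually holds the protein there? The peptide can let go, and the mineral has no amines to couple to. I am relying on a mesh between enzyme molecules, and that weak, cold soak could leave about half of them unsecured.

My default will therefore be 10%. For the whole bed I need 400 µL of 25% glutaraldehyde and 600 µL of 50 mM phosphate, pH 6. I will rotate it for 90 minutes at 4 °C and wash three times with 5 mL.

Flushing with buffer would prove nothing, as the peptide tolerates that unaided. Before packing, I will give treated and untreated samples three five-minute extractions with 1 M betaine, pH 6. Only the untreated extracts should be active. I will also compare solids plus extracts with the initial activity to catch damage or diffusion limits.

I cannot assume that 10% is optimal, particularly under flow. With spare enzyme I will try lower doses, and since clumping is likely, I will check conversion of our real substrate.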